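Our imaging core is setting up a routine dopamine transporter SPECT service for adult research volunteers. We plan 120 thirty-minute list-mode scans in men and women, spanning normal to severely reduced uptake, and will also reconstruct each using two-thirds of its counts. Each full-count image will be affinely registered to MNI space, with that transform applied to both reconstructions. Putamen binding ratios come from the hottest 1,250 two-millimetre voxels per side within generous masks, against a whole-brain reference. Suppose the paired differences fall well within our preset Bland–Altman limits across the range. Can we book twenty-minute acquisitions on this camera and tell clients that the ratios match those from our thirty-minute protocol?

The claim is that twenty minutes gives the same ratios as thirty on this camera, so the test is whether the reduced-count reconstruction fairly represents a real shorter scan. Retaining two-thirds of the list-mode events across all projection angles reproduces the appropriate Poisson statistics, with relative count noise higher by about 22%. At the usual imaging time, tracer distribution changes little over ten minutes, and a shorter scan should, if anything, suffer less motion.

Selecting the hottest voxels can inflate a ratio as noise increases, particularly when uptake is poor. However, that selection is applied to each reconstruction, and the sample extends to severely reduced uptake, so any such bias appears in the paired differences. The two images also share counts, making them agree more closely than separate visits would. That is appropriate for measuring the effect of dropping ten minutes, since no claim about test–retest repeatability is being made.

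The shared transform deserves more thought, because a real twenty-minute scan will have no full-count image to guide its registration. This could flatter a method using small, tightly drawn regions. Here, 1,250 voxels of 8 cubic millimetres make up 10 mL per side, selected by intensity within generous masks. A small displacement leaves essentially the same tissue selected, and barely changes a whole-brain reference. An affine fit also estimates only twelve parameters from the entire image, so the modest rise in noise should perturb it very little, even when striatal signal is weak. The borrowed transform is therefore unlikely to conceal a meaningful difference.

Finally, 120 pairs in both sexes across the uptake range are enough to estimate the agreement limits usefully, and the results are supposed to lie well inside the preset bounds. The risk that shortening the scan materially changes these ratios is low. The core can book twenty-minute acquisitions and tell clients that, with this camera and processing, the ratios match the thirty-minute protocol within those limits.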